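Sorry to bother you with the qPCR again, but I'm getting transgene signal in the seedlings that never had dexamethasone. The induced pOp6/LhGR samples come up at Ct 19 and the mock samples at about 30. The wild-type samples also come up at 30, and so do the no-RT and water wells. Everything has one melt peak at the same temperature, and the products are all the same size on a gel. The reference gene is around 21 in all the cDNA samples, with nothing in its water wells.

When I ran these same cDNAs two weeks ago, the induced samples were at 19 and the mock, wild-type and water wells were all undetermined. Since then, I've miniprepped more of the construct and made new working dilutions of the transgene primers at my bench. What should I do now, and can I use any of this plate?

This looks like contamination of the qPCR, most likely miniprep plasmid in your new primer dilutions. The same product at Ct 30 in water and wild type points to a shared reagent, and your earlier run argues against leaky expression.

Here is what I'd do:

- Discard the working dilutions and the water used to make them. Clean the bench and pipette exteriors with 10% bleach, then rinse with water.
- Remake the dilutions away from the miniprep area, using fresh water, filter tips and pipettes that haven't handled plasmid or PCR products.
- Run three or four water wells and one positive before spending more cDNA. If the water still amplifies, try fresh master mix, then reorder the primers, since the stocks may be contaminated too.
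- Once the blanks are clean, rerun the cDNAs. If only the water clears and wild type stays positive, remake the cDNA.

The reference data are usable, and so are the induced values, with the contamination noted. They are 11 cycles ahead of the background, which therefore contributes only about 0.05% of their signal. You can't use this plate to measure basal expression or fold induction. Your earlier run already supports strong induction with no detectable transcript in the mocks.

Freeze the clean primers in single-use aliquots, and keep opened plates and gels away from your setup area.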